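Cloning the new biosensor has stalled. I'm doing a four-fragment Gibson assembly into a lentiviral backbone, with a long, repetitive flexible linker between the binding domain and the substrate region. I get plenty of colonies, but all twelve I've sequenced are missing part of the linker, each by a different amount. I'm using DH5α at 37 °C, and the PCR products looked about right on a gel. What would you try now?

I'd recode the linker with varied codons, keeping the protein sequence, and have it synthesised with unique flanks. Twelve different deletions suggest the repeats are misaligning, most likely during PCR or assembly, and a gel easily hides the loss of a few repeats.

Put the linker in the middle of the synthetic fragment, ideally 100 bp or more from either end, since Gibson chew-back exposes nearby repeats and lets them anneal out of register. Use unique 25 to 30 bp overlaps and don't amplify it. If possible, include the neighbouring domains to make it a two-piece assembly, using 50 to 100 ng of digested backbone and a twofold molar excess of insert.

Recombination in DH5α is less likely, but switch to NEB Stable or Stbl3 at 30 °C anyway, which also protects the LTRs. Screen with a digest that cuts close to the linker, then get whole-plasmid sequencing.

While you wait, sequence your template and the linker PCR product. A mixed template needs replacing, a clean template with a mixed product means PCR slippage, and if both are clean, suspect the assembly or the cells.

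If synthesis fails or deletions persist, build the sensor with two unique restriction sites in place of the linker, then ligate it in as annealed, recoded oligos. That also makes testing other linker lengths easy.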